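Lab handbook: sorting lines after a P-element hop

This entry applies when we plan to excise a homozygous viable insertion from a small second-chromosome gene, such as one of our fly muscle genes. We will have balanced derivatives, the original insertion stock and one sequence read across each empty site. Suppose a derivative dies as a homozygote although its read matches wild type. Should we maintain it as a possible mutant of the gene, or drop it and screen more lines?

Maintain it until it has been mapped. An apparently precise excision can still be an allele, and can have a very small indel 1–2 kb from the empty site. Support for such indels is limited to one insertion at *acal*, and whether they cause the lethality is unsettled. At any locus, however, one read leaves the flanks unchecked.

1. Cross the derivative and the original stock separately to a spanning deficiency. This step matters most and costs less than a lost allele. If both complement, outcross and seek the lethal elsewhere. If the derivative alone fails, go on.
2. Test it against independent alleles and mutations in nearby genes, since failure over a deficiency only locates the defect to an interval.
3. Collect nonfluorescent embryos from a GFP-balanced stock for DNA. These are homozygous, so balancer sequence will not confuse the reads.
4. Sequence everything transcribed, plus the flanks, roughly 5 kb for a small gene. Send products of the expected size too, because a few missing or added bases are invisible on our gels.
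5. Compare the result with the original stock, the background strain, the reference and other alleles. Differences from the reference may have been present before the hop.
6. Repeat any unique finding from a separate PCR to exclude an amplification error, then record it as a candidate. If there is none, try extending the sequenced interval first.
7. Test whether a transgene restores viability. This links the defect to the region supplied, though not to particular bases. Do not dismiss the gene because its RNA level is normal.

Also sequence any healthy revertant intended as a key control, and pick one matching the parent throughout the gene and flanks. Whether such revertants carry distant changes is unknown, and checking is cheap.

Write off a lethal as unrelated only when the deficiency complements it and it recombines away from the locus.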